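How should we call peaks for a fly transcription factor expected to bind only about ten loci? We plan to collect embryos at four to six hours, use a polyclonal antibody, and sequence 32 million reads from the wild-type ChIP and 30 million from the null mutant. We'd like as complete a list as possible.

A polyclonal may pull down other proteins, but your null control should expose those. A short list drawn from a sample-to-reference comparison also raises the question of size correction, because scaling data down need not match collecting less. When a ChIP is ten or more times deeper than its control, MACS2 can lose about half the peaks that control-sized subsets reveal, for reasons still unknown.

That problem requires a large gap in depth, and yours is 32 million against 30 million. Your library is already the size that a subset would be, so thinning it further may just cost sensitivity. Give MACS2 both complete libraries, with the null as control, call at the default q-value of 0.05, and confirm the sites in a biological replicate as usual.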